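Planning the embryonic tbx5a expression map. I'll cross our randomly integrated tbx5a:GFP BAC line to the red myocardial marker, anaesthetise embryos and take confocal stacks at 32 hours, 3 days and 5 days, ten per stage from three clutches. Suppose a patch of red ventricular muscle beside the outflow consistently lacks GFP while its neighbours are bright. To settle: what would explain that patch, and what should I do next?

The position of the patch is my first clue. The zebrafish ventricle forms initially from first heart field cells, which express tbx5a, and then gains muscle at its arterial pole from the second heart field. That addition is under way at around 32 hours and continues over roughly the next day. Red muscle without GFP beside the outflow is therefore where I would expect those later cells to sit.

I do have to consider whether a randomly integrated BAC is missing an enhancer or responding to its insertion site. To mislead me, it would have to fail specifically in one coherent piece of ventricle while working well next door. That is possible, and consistency across clutches would not exclude it because they share an insertion. However, a BAC carries extensive regulatory sequence and is relatively well buffered against position effects. Variegation would also tend to give scattered gaps that differ between embryos. A reproducible boundary matching a known developmental division makes an artefact the less likely explanation.

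I also wonder whether newly added cells simply have not had time to become green. But they have already made a visible red reporter, GFP matures within hours, and a patch persisting at 3 and 5 days would far outlast that delay.

I would read the patch as most likely a real population of tbx5a-negative cardiomyocytes derived from the second heart field. Next I would run fluorescent in situ hybridisation for native tbx5a with myl7 and GFP at the same stages, expecting the native transcript to be low or absent in the patch. To establish origin, I would trace ltbp3-expressing progenitors, or photoconvert myl7:Kaede hearts at about 24 hours and check whether the later-added, unconverted muscle occupies that territory. A tbx5a Cre trace would then distinguish cells that never expressed the gene from cells that switched it off.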